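Bright specks crowd the top of an inner-ear hair cell loaded with calcium dye. They probably represent trapped dye, and keep glowing when the signal falls elsewhere. A measurement that includes them can miss the fall.

Likewise, a thawed cartilage sphere half a millimetre wide can lose its outer ten micrometres, probably to osmotic shock, and remain nearly 90% viable. In each case, an unaffected portion conceals an affected one.

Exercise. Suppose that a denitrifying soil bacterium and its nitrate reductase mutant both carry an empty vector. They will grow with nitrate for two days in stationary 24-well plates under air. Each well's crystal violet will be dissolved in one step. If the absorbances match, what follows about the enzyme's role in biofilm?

Solution. Very little follows, because equal sums can contain unequal parts, and a large shared part dwarfs differences in a small one. The ring at the air–liquid boundary could act like the specks or the sphere's interior, while the enzyme matters only on the floor. We would wrongly declare it irrelevant.

In Shewanella, anaerobic respiration can promote mainly bottom biofilm, and an empty plasmid can add enough ring to hide a twofold effect. Whether this soil organism behaves similarly needs testing. Add both strains without plasmid, and grow all four with and without nitrate. Photograph sides and bottoms before dissolving the dye, and score them separately. If masking is occurring, nitrate should increase the parent's bottom film more than the mutant's, despite similar totals.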